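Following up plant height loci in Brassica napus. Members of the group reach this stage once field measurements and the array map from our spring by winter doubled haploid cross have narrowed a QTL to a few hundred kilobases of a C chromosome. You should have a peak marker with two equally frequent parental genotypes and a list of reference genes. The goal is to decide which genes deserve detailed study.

1. Treat copy presence as unproven. A convincing marker can survive loss of its target, presumably through signal from the A subgenome.

2. Inspect all local probes in positional order before filtering, which would erase the evidence. Flag blocks missing from one parent and a matching half of the lines, even if occasional probes work.

3. Co-amplify A and C from each parent and sequence across their differences to test presence independently. Paired peaks indicate both copies, and A alone suggests loss.

4. Design C-specific primers afterwards, since comparing alleles requires a template in both parents.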